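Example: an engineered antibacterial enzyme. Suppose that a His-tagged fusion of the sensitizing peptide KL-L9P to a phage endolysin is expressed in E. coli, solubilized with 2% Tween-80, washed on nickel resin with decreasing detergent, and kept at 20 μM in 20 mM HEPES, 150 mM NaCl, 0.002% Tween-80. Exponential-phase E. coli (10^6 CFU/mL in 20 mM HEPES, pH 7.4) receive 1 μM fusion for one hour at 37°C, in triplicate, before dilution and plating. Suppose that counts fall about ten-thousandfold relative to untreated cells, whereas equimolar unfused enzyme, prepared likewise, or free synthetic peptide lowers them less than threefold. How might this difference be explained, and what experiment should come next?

Let's start with the barrier. An endolysin cuts peptidoglycan, but in E. coli the outer membrane keeps it from its substrate. A sensitizing peptide such as KL-L9P can disturb that membrane without killing much on its own. If we join the two, each enzyme is held exactly where the barrier is being loosened.

Could leftover Tween-80 be doing the work? Going from 20 μM stock to 1 μM leaves us a nominal 0.0001%, roughly 0.8 μM and more than tenfold below the micelle threshold. E. coli tolerates far higher levels of this mild detergent, so even some extra bound to the protein is unlikely to matter. The unfused enzyme was also prepared the same way and barely kills. Detergent is therefore a poor explanation for a gap of more than three thousandfold.

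We should also consider the buffer. Dilute HEPES without divalent cations favours cationic peptide binding and the bursting of cells with damaged walls. All the treatments share that advantage, so the comparison holds, although killing may be much weaker in physiological salt or serum.

Our likeliest explanation is that the attached peptide gets the enzyme across the outer membrane, where it digests the wall and lyses the cell. What we haven't shown is that the two must be linked, so the next experiment is to repeat the assay with 1 μM free peptide plus 1 μM unfused enzyme beside the fusion, in matched buffer. If the mixture kills equally well, simple synergy is enough, whereas if the fusion wins, tethering matters. We can include a catalytically inactive fusion in the same run, and it should lose most of the killing if wall digestion is responsible.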